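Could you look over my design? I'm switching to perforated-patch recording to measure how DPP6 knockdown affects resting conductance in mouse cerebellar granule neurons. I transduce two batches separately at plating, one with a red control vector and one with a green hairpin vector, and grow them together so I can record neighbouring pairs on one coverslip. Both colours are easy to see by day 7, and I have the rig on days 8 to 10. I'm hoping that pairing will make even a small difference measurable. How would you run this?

Keep the pairs, but move your booking to days 14–18 after plating. On days 8–10, granule neurons have not finished changing electrically, and DPP6 knockdown affects conductance much less than it does after about two weeks. Pairing reduces noise and perforation preserves the cytoplasm, but you would still be measuring a partly developed effect. Dividing by capacitance will not help with that either.

1. Work backwards from the new dates. Set a feeding schedule and plate spare coverslips. Perforated recordings are slow, so add preparations if you need more pairs, and leave the start date alone.

2. Check that the red cells are mature. They should fire strong trains during current steps with no sodium channel blocker present, and their resting potential and input resistance should have stopped trending from day to day.

3. Since this mixed culture is new, pilot both colours around days 10, 14 and 18, then fix the window before the main experiment. The evidence on timing is thin. The size of the early shortfall is unknown, and longer hairpin exposure may contribute alongside maturation.

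4. Alternate which colour you patch first. Once access is stable, obtain G = ΔI/ΔV from small steps near rest, along with capacitance, resting potential and threshold current.

5. Look for the whole phenotype. Green cells should be depolarised, have higher input resistance and need far less current to fire, with no change in capacitance. Estimate the residual conductance from your own cells, since any other effective hairpin may reach the same floor.

6. Establish specificity. The red-minus-green current should rectify outwardly and reverse near the potassium equilibrium potential. Green cells should lose the conductance response to pH 6.0, zinc or muscarine. Avoid scoring acid by firing threshold, because it also blocks sodium channels. Finish by checking that hairpin-resistant DPP6 restores the resting properties.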